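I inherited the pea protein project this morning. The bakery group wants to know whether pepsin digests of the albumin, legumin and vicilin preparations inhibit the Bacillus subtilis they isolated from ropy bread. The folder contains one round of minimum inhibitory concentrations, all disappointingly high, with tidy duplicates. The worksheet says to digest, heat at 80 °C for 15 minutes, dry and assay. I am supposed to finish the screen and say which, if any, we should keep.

What strikes me is that nobody has assayed these digests unheated. Tidy duplicates would look just the same if both had lost most of their activity. I know a lactoferrin digest can come out some twenty times weaker when pepsin is stopped by heat instead of by raising the pH. I am tempted to say that small peptides tolerate heat, but lactoferricin does, and that is no guarantee for the mixture around it. Bigger fragments or several peptides together may be doing the work.

The evidence is slim and I cannot assume it extends to peas, so I need paired samples.

I will make three separate digests of each preparation at 5% (w/v), using pepsin at 3% of protein mass, for four hours at pH 3.0 and 37 °C. Half of each will follow the worksheet. Into the other half I will slowly stir 1 M NaOH until it stays at pH 8.0, which finishes off the pepsin. Then I will even out pH and salt between the halves and freeze-dry everything. Fractionation can wait, as it might separate components that need each other.

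My plates need the undigested proteins and an enzyme blank with matching salt. I will record concentrations as starting protein and take the lowest giving at least 50% inhibition every time. An SDS-PAGE gel will tell me whether digestion actually worked.

For each pair, I will divide the heated inhibitory concentration by the unheated one. If I keep getting four or more, I will suspect real damage, whereas two could just be noise. I will only discard candidates that also fail unheated.

I must also warn the bakery group that anything harmed at 80 °C may fail in the oven. Whatever passes in broth still has to work in a baked loaf.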